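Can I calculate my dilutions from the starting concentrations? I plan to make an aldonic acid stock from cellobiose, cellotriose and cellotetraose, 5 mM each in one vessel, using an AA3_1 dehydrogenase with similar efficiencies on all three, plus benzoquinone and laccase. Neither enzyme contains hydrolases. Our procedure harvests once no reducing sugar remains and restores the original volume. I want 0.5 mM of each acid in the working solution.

Cleavage would upset the proportions, but you have no hydrolases. Your plan does resemble a risky inference, in which substrates that react alike separately are assumed to react alike together. An AA3_1 enzyme can, for unexplained reasons, take longer chains first, leaving a partly converted mixture richer in long acids than predicted.

To distort the composition, however, that preference needs some sugar left unconverted, and you harvest when there is none. Each sugar yields one equivalent of its own acid, whichever finishes first. Take the stock as 5 mM in each acid and dilute it tenfold.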